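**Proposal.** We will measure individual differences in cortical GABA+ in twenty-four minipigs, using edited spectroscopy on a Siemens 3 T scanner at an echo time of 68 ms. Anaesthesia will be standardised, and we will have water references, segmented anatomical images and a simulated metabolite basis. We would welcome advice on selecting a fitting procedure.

**Review.** The proposed basis lists fewer contributors than the tissue contains. An optimiser will reshape the terms it has to imitate those it lacks, often very convincingly. Neutron scattering from oil and water mixed with sugar surfactants offers a precedent: good fits can exaggerate the area of the interface, probably because a layer of surfactant heads is missing from the model.

In humans, macromolecules provide about half the 3.0 ppm peak, and an unexplained signal lies at 3.2 ppm, especially on Siemens instruments. Fitted GABA can apparently widen to cover both, probably overstating GABA+ and blurring individual differences. I can only suspect this in pigs, but it would undermine your aim.

Please select on component shape, since the smallest residual may belong to the worst fit. Start with an added macromolecule Gaussian at 3.0 ppm, scaled to two protons and 14 Hz wide at half maximum, and report it together with GABA. Hold the baseline stiff. Correlation with grey matter fraction would be a useful benchmark in a larger herd. With twenty-four animals, rely on overlaying the mean data and fitted parts, and reject fits whose components cover 3.2 ppm or whose baseline climbs into the peak.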